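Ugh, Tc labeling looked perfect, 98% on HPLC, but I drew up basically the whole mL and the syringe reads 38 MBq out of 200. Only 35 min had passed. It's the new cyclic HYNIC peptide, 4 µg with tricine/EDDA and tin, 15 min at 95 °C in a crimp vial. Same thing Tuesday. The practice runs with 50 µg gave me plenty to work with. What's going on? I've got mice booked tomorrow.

Your labeled peptide is most likely stuck to the glass, which happens even with hydrophilic tracers. Decay should leave 187 MBq, and a surface that barely dents 50 µg can take most of 4 µg. HPLC only sees what stayed dissolved.

Assay the emptied vial, rinse it with 200 µL of 50% ethanol, and count the rinse.

- If the activity comes off, adsorption is likely. Label in silanized glass with about 15 µg peptide, so the extra acts as carrier. Alternatively, use a low-binding polypropylene screw-cap tube with 0.05% polysorbate 80, and dilute in saline containing the same.
- If it stays, suspect tightly bound peptide or technetium colloid, which HPLC also misses. Check a fresh reaction by iTLC-SG in 1:1 acetonitrile/water, where colloid stays at the origin. Use fresh stannous chloride, about 10 to 20 µg, and nitrogen-purged solutions.
- If the vial is nearly cold, count the stopper, needles and any filter, and check the calibrator setting.

Some loss may remain, so test the new setup today, aiming for over 85% recovery and under 5% colloid, and repeat the HPLC. Leave a mock dose in a syringe for 20 minutes, then expel it and count the residue, since peptide can stick there too.

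For tomorrow, your fallback is the 50 µg recipe. At 200 MBq, a 5 MBq dose carries about 1.3 µg, which may partly block your target, so label with more activity if you can. Modest carrier can help uptake, probably by occupying sites in other tissues, but the best amount varies by tracer, so record the mass per mouse and compare a few levels later.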